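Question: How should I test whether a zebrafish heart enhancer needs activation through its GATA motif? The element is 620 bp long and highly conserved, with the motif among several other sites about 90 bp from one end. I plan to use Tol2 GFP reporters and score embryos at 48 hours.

Best answer: You are testing one part of something that may work as a unit. A damaged part can obstruct an assembly that would manage without it. Here, an altered motif might disable the surrounding protein complex, and dark hearts would exaggerate the need for GATA input. That mechanism is only inferred, from a mouse enhancer, so treat it as a suspicion in fish.

Even several substitutions can silence an enhancer that tolerates losing the site. Beside the wild type, test two spacing-preserving substitutions of the whole motif and two nested truncations removing its neighborhood. If all reduce expression, activating input is supported.

If only the substitutions silence it, invert 50–80 bp around the site, with and without the mutation. Expression from both supports local disruption. Before dismissing an activator, especially if inversion fails to rescue, mutate neighboring sites alone and with your substitution. Increased or restored GFP would suggest that truncation removed a repressor too.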